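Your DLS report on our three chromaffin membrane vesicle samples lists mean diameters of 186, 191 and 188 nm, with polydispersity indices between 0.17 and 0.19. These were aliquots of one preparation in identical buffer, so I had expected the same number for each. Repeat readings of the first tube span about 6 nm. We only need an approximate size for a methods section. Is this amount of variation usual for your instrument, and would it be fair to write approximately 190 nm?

Yes, that variation is normal for DLS, and approximately 190 nm is fair. Your three means span 5 nm, under 3% of the diameter and less than the spread of repeat readings on one tube, so there is no need to rerun them. Polydispersity indices of 0.17 to 0.19 indicate a reasonably narrow distribution for membrane vesicles.

You could write, "Vesicles had a mean hydrodynamic diameter of approximately 190 nm by dynamic light scattering (three aliquots of one preparation, polydispersity index 0.17 to 0.19)." Add the instrument model, buffer and temperature, and specify Z-average if that is the mean listed on the report.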